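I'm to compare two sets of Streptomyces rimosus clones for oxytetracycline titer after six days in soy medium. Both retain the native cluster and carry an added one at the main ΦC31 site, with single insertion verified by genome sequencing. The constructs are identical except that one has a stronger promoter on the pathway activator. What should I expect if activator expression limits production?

Stray insertions at secondary sites would be most people's first worry, but the sequencing excludes them.

I pause instead at genes being put in a new place. When only the treated group has that placement, its effects get attributed to whatever was being tested. A relocated cluster alone can sometimes match two copies, though labs differ on this, so a dosage claim would need checking against a strain with just the moved copy.

But that requires placement to differ between the groups, and mine have the same number of clusters in the same places. Whatever the site contributes, both sets have it. Only the promoter differs.

If activator expression is limiting, I expect higher titers with the stronger promoter, by an amount I can't predict. I'll ferment several independent clones of each together, compare their distributions, and attribute a consistent difference to the promoter change.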